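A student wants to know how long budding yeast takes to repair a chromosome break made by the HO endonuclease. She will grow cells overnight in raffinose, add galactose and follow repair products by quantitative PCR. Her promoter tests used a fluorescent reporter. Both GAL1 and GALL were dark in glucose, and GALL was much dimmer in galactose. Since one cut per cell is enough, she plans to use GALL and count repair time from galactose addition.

**1. Will her clock start when she thinks it does?**

Possibly not. Although about 50-fold weaker when induced, GALL leaks more than GAL1 in raffinose. Breaks made overnight could make repair look too fast.

**2. Why would the weaker promoter leak more?**

Truncation probably disrupts the Gal4 site pair needed for full Gal80 repression. Her glucose test concealed this by adding Mig1 repression.

**3. What should she do?**

She should start with full-length GAL1 and compare leak in raffinose, using stable single-copy reporters and subtracting the fluorescence of reporter-free cells.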